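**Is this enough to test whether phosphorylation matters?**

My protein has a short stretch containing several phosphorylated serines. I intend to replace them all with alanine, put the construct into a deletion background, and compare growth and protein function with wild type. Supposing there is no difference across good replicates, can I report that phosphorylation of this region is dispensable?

The detail that stands out is that your only mutant changes the entire cluster at once. Such a mutant can behave normally even though changing a subset causes clear defects. This is established for one cluster in the yeast ribosome assembly factor Ltv1, and for an untested protein you should regard a normal full mutant as inconclusive. Replication won't help, because any masking is built into the construct.

Make several partial mutants in the same cloning round. For example, replace the first half of the serines, the second half, and alternating positions. Use several because different combinations can give different results. Assay them together with the full mutant, wild type and the deletion.

Measure the step your protein performs as well as growth. If it has to leave a complex, for instance, measure how much stays bound. Then make the glutamate counterpart of the most defective subset as an approximate phosphomimetic.

Leave "dispensable" out of the draft for now, add those three subsets, and report a defect in any of them as evidence that the cluster matters.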